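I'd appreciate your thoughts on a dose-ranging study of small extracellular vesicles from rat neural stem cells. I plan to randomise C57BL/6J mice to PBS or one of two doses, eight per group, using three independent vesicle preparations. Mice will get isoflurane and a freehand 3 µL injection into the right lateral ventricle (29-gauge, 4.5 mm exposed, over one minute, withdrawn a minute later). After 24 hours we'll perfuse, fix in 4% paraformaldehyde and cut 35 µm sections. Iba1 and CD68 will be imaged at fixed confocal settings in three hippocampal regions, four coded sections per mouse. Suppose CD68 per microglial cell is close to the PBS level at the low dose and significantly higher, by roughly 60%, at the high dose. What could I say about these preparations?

Let's start with the signal. CD68 within Iba1-positive cells reports the lysosomal compartment of microglia and macrophages, which expands with injury, inflammation or uptake of material.

Could the needle and fluid explain it? They will probably raise CD68 locally, but our PBS mice receive the same insult. Injury would have to be consistently worse in one randomised group to produce 60%, and the rise itself argues against a saturated background. With inert preparations, we would expect three similar groups.

We should also consider delivery, because 4.5 mm is deep for a mouse lateral ventricle. Scalp, skull and bevel take up some of that length, so a dye check is worthwhile. Misplacement would change the exposure route and could weaken the low-dose response, but would hardly create a rise confined to the high dose.

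Finally, what else increases with dose? Any co-isolated protein, medium component or endotoxin does, and small amounts of endotoxin can stimulate microglia. These belong to the preparations, so they leave that comparison intact. To credit the vesicles specifically, we would need endotoxin measurements and processed-medium or vesicle-depleted controls.

We could therefore say that the high dose of these preparations raises hippocampal microglial CD68 by roughly 60% over vehicle at 24 hours, with no detectable rise at the low dose. Agreement across the three batches would make that a reproducible property. It indicates a phagolysosomal response, without establishing harm, benefit or complete inactivity of the low dose.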